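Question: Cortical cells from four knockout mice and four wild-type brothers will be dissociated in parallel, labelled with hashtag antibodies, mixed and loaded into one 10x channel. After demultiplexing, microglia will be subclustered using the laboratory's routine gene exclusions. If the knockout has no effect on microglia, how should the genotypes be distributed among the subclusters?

Model answer: Comparing groups by fine clustering can mislead when each carries a technical signature of its own. In mouse data, Cmss1 and Cdk8 can be higher in every cell type of one library than in another, creating false condition-specific states. Hence they are listed for exclusion with Gm42418 and Malat1.

That problem requires the groups to occupy different libraries. These cells share one channel, one reverse transcription and one amplification, so any library-wide elevation applies to both genotypes. There is no second library to screen against.

The genotypes should therefore intermingle, with each subcluster containing both in roughly their overall proportions, allowing for variation among mice. Subcluster as planned, and use the hashtags to compare proportions animal by animal.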